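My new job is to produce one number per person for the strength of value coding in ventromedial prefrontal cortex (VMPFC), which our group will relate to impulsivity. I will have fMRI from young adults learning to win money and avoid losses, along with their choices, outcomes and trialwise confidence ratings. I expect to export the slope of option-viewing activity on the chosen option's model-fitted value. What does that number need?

Chosen value and confidence rise together, and in young adults doing this rated task, confidence is the better predictor of VMPFC activity during viewing. My value-only slope would carry confidence into the impulsivity analysis.

I'll z-score both within participant and run, across gains and losses, and let both modulate one viewing regressor with orthogonalisation off. Then I'll test the value coefficient in an independent VMPFC mask. A null wouldn't prove that value is absent, but I'll export that coefficient as "value beyond confidence" only if the effect survives.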